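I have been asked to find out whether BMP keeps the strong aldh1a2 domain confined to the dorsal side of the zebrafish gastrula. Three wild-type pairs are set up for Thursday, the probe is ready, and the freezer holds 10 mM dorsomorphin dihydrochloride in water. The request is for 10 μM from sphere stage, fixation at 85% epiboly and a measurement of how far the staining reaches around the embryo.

If the domain stays put, I will want to say that BMP does not restrict it, so I need confidence that the drug acted. Simply dosing the eggs as collected would undermine that. This salt reportedly dorsalizes far less at 10 μM when chorions are left on. Only one lab's unquantified observation supports this, and poor access is an untested explanation, but I will take them off first.

At three hours, I will put all the embryos, controls included, in 0.5 mg/mL pronase until the first chorions collapse, then rinse three times in E3. They will need agarose-coated dishes and a wide, fire-polished pipette, and they must stay submerged. At sphere, about 30 will go into 5 mL of E3 with 5 μL of stock, and another 30 will get water. Both dishes will stay dark at 28°C until fixation.

I expect moderate dorsalization, with aldh1a2 spreading ventrally. I will keep some siblings to check for elongation at early somite stages. Spare intact embryos, given drug or water, can show me how much the chorion matters in my hands.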